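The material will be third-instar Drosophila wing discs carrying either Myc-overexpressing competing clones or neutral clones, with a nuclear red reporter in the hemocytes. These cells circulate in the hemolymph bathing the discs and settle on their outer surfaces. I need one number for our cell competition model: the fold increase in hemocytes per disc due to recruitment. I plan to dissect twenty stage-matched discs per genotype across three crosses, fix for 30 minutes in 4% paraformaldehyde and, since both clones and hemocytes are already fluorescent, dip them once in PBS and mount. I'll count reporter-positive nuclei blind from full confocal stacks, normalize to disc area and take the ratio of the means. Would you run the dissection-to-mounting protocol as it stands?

The required quantity is a ratio of recruited hemocytes, whereas the measured quantity is a ratio of all reporter-positive nuclei that reach the slide. The two agree only if cells present for other reasons are rare.

Counting itself poses little difficulty. Nuclear labelling separates touching cells, full stacks cover both surfaces, and blinding limits scoring bias. Red fluorescent proteins generally survive 30 minutes of fixation, and both genotypes receive the same exposure. Stage matching and area normalization address differences in the surface available for attachment.

That leaves passive carryover. A third-instar larva holds thousands of hemocytes in a microlitre or two of hemolymph, or several per nanolitre. A disc has roughly 0.2 mm² of surface across both faces, so a film just 10 µm thick contains about 2 nL, or around ten cells. Dissection buffer dilutes that film, but it does not necessarily dislodge cells that have already settled, and tearing the larva releases more. If recruited cells number in the tens, this background could be as large as the signal.

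Nothing in the protocol deliberately removes it. Antibody staining would involve repeated washes that incidentally shed some loose cells, but here there is only one dip. That dip also follows fixation, which can crosslink resting cells to the surface.

The neutral clones do not correct for this, because a shared additive background does not cancel in a ratio. For illustration, 30 versus 10 attached cells is a threefold increase, but ten passengers on each disc make it 40 versus 20, or twofold. More discs would only make that underestimate more precise, and the model would inherit it.

Loose cells are best removed while the tissue is still unfixed. Cells that have adhered firmly should withstand gentle rinsing, although some weakly attached recruits could be lost, so the amount of rinsing needs checking.

The protocol should therefore not be run as it stands. Pass the dissected discs through gentle changes of fresh PBS before fixation, identically for both genotypes. Set the number of changes in a small pilot, comparing perhaps zero, three and six, and use the point at which counts level off. Then fix, mount and count as planned, reporting the fold increase in stably attached hemocytes.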